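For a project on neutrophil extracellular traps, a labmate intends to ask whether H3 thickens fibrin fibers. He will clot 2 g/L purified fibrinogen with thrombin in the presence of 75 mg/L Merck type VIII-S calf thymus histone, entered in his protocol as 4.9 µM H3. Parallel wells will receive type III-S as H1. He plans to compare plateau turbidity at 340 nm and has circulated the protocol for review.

Find out what the VIII-S bottle contains before making any clots. Tryptic LC-MS/MS shows this product to be chiefly H4 and H2 variants, with H3 a minor component. H3 may be truly sparse or be undercounted after cleavage into short peptides. The powder is a mixture, so 4.9 µM overstates the H3 dose. "Arginine-rich" describes H4 as well, and core histones purify together.

Run the lot on 15% SDS-PAGE next to known amounts of purified core histones. Where bands overlap, add a quantitative H3 immunoblot. LC-MS/MS can confirm which histones are there. Repeat the gel whenever the lot or supplier changes.

If the other histones are substantial, begin by dosing on mass and writing "75 mg/L mixed core histones." That lies within 50–100 mg/L, one workable range for fibrin assays, though some readouts do not respond.

Quote an individual molarity only once that histone's mass fraction has been measured. Multiply the fraction by 75 mg/L and divide by the molecular mass in kDa to obtain µM, using 15.3 for H3, 11.3 for H4, and about 14 for H2A or H2B. The III-S wells can keep their description, since that fraction is mostly H1 by tryptic LC-MS/MS.

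The clots themselves cannot establish which histone is present. For unknown reasons, VIII-S sometimes thickens fibers and sometimes thins them, and the turbidity increase it gives ranges from about that of the H1 fraction to considerably less. Moreover, purified fibrin clotted with thrombin can grow more turbid while its fibers become thinner. A claim about thickness therefore needs electron microscopy.

He should proceed once the protocol includes the lot check, direct measurements of fiber diameter, and a recombinant or individually purified H3 arm beside the mixture. Any conclusion about H3 should rest on that arm.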